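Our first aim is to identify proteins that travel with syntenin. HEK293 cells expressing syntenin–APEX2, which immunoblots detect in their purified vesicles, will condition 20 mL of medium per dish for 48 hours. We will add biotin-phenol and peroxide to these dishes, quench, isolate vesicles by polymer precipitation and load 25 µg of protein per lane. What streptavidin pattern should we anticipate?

Most reviewers would ask whether the bulky tag prevents packaging, but your immunoblots answer that. My concern is that the sample is reacted while dilute and gathered up only afterwards. Delivering an enzyme to a particle doesn't ensure that it yields detectable product there when the particles are far apart in spent medium. Their low concentration is probably the obstacle, although competing reactions in the culture could contribute.

For syntenin vesicles in 20 mL, anticipate an essentially empty streptavidin lane, however strong the smear from the cells. Loading 25 µg won't rescue it, and the result could be misread as syntenin having few companions.

Please rewrite the aim so that vesicles are concentrated and pelleted before they meet either reagent. Spin the harvested medium at 300 × g for 10 minutes and 2,000 × g for 20 minutes, reduce its volume about tenfold by ultrafiltration, and add the polymer. Handle the intact pellet like a fragile monolayer, with 500 µM biotin-phenol for 30 minutes and 1 mM H2O2 for one minute. Quench, wash and lyse in RIPA containing quenchers. You should then see a broad smear, well above that of a pellet from which peroxide was omitted.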